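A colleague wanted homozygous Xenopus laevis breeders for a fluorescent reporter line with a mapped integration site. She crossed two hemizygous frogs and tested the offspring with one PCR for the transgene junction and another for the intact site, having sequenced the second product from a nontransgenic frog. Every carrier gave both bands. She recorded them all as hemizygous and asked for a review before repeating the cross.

Most people would first breed and screen more frogs, but the same assay could hide homozygotes again. This species is allotetraploid. Primers that favor the intact target in a nontransgenic frog may amplify its homeolog once both target alleles contain a long insertion, and the bands can look identical.

One third of her carriers should be homozygous, so the chance of none among n is (2/3)^n, or about 4% for eight.

Her most useful next step is to sequence the intact-site band from the carriers she already has, comparing it with the L and S copies wherever they differ. Target sequence supports her call. Consistent homeolog sequence identifies a probable homozygote. In that case, she should redesign the primers with their 3' ends on distinguishing bases, confirm that those frogs lose the band while hemizygous siblings keep it, and save homozygous DNA as a negative control.

If the reads are on target and homozygotes stay absent, the integration itself may be abnormal. She should test both junctions and favor another line.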